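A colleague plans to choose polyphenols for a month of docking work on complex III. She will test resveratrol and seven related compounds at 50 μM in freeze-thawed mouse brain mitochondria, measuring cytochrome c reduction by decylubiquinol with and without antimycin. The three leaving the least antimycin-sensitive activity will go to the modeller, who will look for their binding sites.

This ranking could send the modeller after inhibition that nobody has demonstrated. Resveratrol at this dose lowers calculated activity, seemingly through a higher antimycin-insensitive rate with no drop in the total. Its relatives may or may not do likewise.

Before ranking, she should plot each compound's total and insensitive rates beside their difference, in the same absolute units, and compare them with vehicle. Compounds that lower the total over an unchanged background can go forward. Any that raise the background while shrinking the difference should wait for independent evidence of inhibition before being docked.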